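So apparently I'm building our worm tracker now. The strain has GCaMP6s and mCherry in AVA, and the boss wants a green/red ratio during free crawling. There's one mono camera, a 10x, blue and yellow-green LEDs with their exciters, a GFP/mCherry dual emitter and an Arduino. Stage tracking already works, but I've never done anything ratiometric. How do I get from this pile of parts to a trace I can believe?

Have the Arduino trigger the camera and alternate the LEDs, starting at 40 frames per second with 2 to 5 ms pulses while all rows are exposing. Keep blue dim, since worms avoid it, and log which LED fired.

Locate AVA separately in every frame, sum its pixels and subtract local background. Divide each green value by the mean of the neighboring reds to compensate for movement between frames.

Blue also excites mCherry, which your dual emitter passes, so measure that fraction in an mCherry-only worm and subtract it from green before dividing. Yellow-green LEDs can leak violet past their exciters and excite GCaMP, so if a GCaMP-only neuron shows in the red frames, first add a 450 nm longpass to that LED.

You can believe the trace when the ratio rises with reversals but stays flat in a GFP/mCherry control. If that control wobbles with body bends, image faster or add an image splitter for simultaneous colors.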